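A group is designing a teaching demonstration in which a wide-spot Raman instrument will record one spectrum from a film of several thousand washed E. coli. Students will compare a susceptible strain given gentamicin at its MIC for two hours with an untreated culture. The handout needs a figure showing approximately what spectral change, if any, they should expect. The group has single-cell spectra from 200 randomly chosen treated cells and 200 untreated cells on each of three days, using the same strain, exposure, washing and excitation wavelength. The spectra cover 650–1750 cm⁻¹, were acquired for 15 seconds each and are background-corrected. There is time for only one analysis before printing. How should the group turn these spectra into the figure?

A wide spot on a film adds up the light scattered by thousands of cells. The group has 600 randomly chosen cells per condition, with matching strain, exposure, washing and wavelength, so the straightforward prediction is the treated mean spectrum minus the untreated mean.

If the students saw something different, the likeliest reason would be that the single-cell measurements didn't represent the material in the film. A tight focus can miss part of a cell, such as protein aggregates at the poles, and 15 seconds of illumination can bleach sensitive bands. But the focus covers a fair share of an E. coli cell, and both conditions had the same acquisition time. These effects seem more likely to alter some band heights than to overturn an approximate comparison.

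At the MIC, some cells may respond strongly while others hardly change. That doesn't undermine averaging, because the film contains the same mixture, and picking out responders would exaggerate what students should see. Noise in individual spectra will largely average away. A different instrument may broaden peaks or change their relative heights, but it will do so for both films.

The order of processing does matter somewhat. Strongly scattering cells contribute more to a film, so normalizing each cell first would distort their weights. The film's overall brightness depends on how much material is deposited, so the comparison should concern spectral shape.

The group should average all the background-corrected spectra for each condition and day, then scale each mean to the same area over 650–1750 cm⁻¹. The figure should overlay the two three-day averages, with treated minus untreated beneath on a labelled scale, and tell students to normalize likewise. As the one check, they should draw the three daily differences faintly and label only features that recur in all three. If none do, the caption should predict little or no visible change. I'm fairly confident this will capture the direction of any clear changes, and less sure of their exact size.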